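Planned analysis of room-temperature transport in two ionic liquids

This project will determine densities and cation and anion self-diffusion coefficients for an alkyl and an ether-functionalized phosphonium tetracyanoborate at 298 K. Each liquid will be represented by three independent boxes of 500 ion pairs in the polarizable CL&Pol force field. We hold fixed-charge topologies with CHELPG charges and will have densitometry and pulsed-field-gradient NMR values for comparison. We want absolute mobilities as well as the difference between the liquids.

**Anion charges.** Before any production run, we will assign atomic dipole moment corrected Hirshfeld (ADCH) charges to tetracyanoborate. Retaining CHELPG in these polarizable liquids at 298 K produces a tendency for anions to aggregate and underestimates the diffusion of both ions severalfold. ADCH raises diffusion by roughly four to seven times and agrees with experiment, particularly for density. We will obtain the charges from the anion's calculated electron density, confirm that they sum to −1, and retain the existing cation charges.

**Lennard-Jones terms.** After adding Drude particles, we will multiply cation–anion well depths by their CL&Pol scaling factors, which prevent induction from being counted twice. These factors will not be applied to charges. Cation–cation and anion–anion well depths will keep their original values. The agreement with experiment depends on this restriction, since an ADCH model with all pairs scaled has too low a density and diffuses about an order of magnitude too fast. We will inspect the generated pair table before submitting jobs.

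**Sampling.** Each box will be equilibrated at 298 K and atmospheric pressure until its density stops drifting. Production will continue until the mean squared displacements of both ions grow linearly with time.

**Estimates.** Density will be averaged over equilibrated constant-pressure frames. Each diffusion coefficient will be the long-time slope of the unwrapped center-of-mass mean squared displacement divided by six. Variation among the independent boxes will supply the uncertainty.

**Validation.** We will compare absolute densities and diffusion coefficients with the measurements. A faster ether cation will not count as validation, because that order also appears with CHELPG. Plausible fixed-charge behavior at 400 K will not count either, as it supplies only relative trends.

**Reporting.** Agreement on transport leaves open whether the anions still aggregate with ADCH, so we will not infer their arrangement from it. All final mobilities and ratios will come from the ADCH models with scaling confined to cation–anion pairs.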